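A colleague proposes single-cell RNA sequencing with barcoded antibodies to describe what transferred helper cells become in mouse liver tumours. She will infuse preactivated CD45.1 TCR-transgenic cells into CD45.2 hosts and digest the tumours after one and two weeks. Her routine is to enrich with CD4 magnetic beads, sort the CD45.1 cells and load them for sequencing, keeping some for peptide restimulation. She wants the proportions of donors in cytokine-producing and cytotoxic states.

Drop the CD4 beads and sort live donors on CD45.1 alone. Cells discarded at the magnet never reach the library, and no later analysis can restore them.

The concern comes from melanoma lung metastases in cyclophosphamide-treated mice, where a large fraction of transferred SMARTA cells lack CD4 after a week. Fewer of these cells combine IFN-γ with TNF-α or IL-2 at that point, and more carry granzymes A and B at around two weeks. Excluding them makes the donors seem scarcer, more polyfunctional and less cytotoxic than they are. Whether this extends to her receptor or to liver tumours is an open question, but it would skew the very proportions she wants.

I suggest this order of work.

1. Measure purity and CD4 on the cells to be infused.
2. Stain the unenriched digest, and position the CD45.1 gate using tumours from mice without donor cells.
3. Collect everything live in that gate, recording CD4 without selecting on it.
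4. Calculate the CD4-negative share in unstimulated material at each harvest. In the sequencing data, make the split with the CD4 antibody signal, since transcripts often go undetected.
5. Run splenocytes through the same digestion and compare their CD4 with untreated cells, in case the enzymes remove it.
6. On spare cells, establish that the negative donors have TCRβ, react to cognate peptide and show no CD8, B-cell, NK, myeloid or erythroid markers. Include a CD4 stain after permeabilisation.

She should avoid calling any such cells converted, because these checks would look the same if negative cells in the infusion had expanded. A granzyme-rich cluster would not demonstrate tumour killing either.

If the negative share is negligible, she can say so for that tissue and week. Otherwise she should give state proportions for all donors and each subset. I would approve the plan once the bead step is removed.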